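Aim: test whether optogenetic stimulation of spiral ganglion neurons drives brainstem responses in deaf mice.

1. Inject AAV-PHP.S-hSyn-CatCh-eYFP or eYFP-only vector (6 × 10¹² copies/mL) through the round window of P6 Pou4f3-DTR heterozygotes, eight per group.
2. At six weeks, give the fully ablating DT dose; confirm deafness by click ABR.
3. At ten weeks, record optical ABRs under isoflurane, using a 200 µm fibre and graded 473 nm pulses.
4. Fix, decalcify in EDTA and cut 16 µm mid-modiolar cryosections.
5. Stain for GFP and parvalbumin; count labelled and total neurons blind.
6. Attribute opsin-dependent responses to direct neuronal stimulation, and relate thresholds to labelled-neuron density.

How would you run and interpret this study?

The attribution depends first on whether light could excite the cochlea by another route. Pulses can produce heat or pressure waves, and surviving hair cells could turn the latter into a response. Here, full ablation and the click ABR make that unlikely, hSyn favours neuronal expression, and the eYFP-only mice receive the same light. That group also covers electrical artefacts and visual responses to stray blue light.

Next is whether this deafness model leaves neurons to stimulate. Ototoxic drugs can damage the ganglion, and neonatal hair cell loss compromises its survival. In Pou4f3-DTR mice, however, cochlear toxin sensitivity lies chiefly in the hair cells, and ablation at six weeks should leave most neurons intact a month later. Injecting at P6 does not bring the injury forward, because the receptor needs toxin to kill. Your total counts would reveal substantial loss.

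Vector can spread beyond the injected cochlea in pups, but your controls are separate animals and the fibre illuminates locally. Isoflurane may raise thresholds, though it would not create an opsin-dependent response. EDTA generally preserves antigens, GFP staining compensates for faded eYFP, and parvalbumin marks the type I neurons that drive the ABR. Mid-modiolar sections sample more neurons than the fibre illuminates, so a weak relationship between density and threshold would not overturn the main result.

I would run the study as planned. Short-latency responses that grow with light intensity, occur in deafened CatCh mice and are absent from eYFP controls would support direct stimulation of spiral ganglion neurons. Lower thresholds at higher labelled density would strengthen that reading. I am fairly confident that the risk of misattribution is small, and less sure that eight mice will show a clear density relationship.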